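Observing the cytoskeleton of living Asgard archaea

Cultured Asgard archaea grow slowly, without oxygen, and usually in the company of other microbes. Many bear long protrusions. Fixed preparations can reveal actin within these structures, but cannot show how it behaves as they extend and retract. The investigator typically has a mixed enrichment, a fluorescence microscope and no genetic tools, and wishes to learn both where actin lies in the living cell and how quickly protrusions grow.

These two questions require separate preparations. Actin is located with original FastAct (SPY650-FastAct), while native growth is timed without stain, because the probe reduces extension speed by approximately half.

The exact product matters most. It is tempting to select whichever probe best follows fast turnover in eukaryotes, yet close chemical relatives behave very differently in archaea. In Ca. Lokiarchaeum ossiferum, original FastAct marks cell bodies and active protrusions, whereas FastAct_X and SiR-actin yield very little fluorescence.

Select a late exponential or stationary culture in which the target exceeds both 10⁶ cells per millilitre and 20% of the population. Dilute the stock a thousandfold directly into a sample, reserving another as the unstained reference. Seal each anaerobically in a glass chamber. The glass is left uncoated because poly-L-lysine retards protrusions and migration. Incubate for three hours or longer, as the brief incubations of mammalian protocols have not been validated.

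Acquire images at intervals of 10–30 seconds, near 22 °C and under anoxic gas. Excite at 640 nm, using 50 ms LED exposures or the minimum useful confocal power. Record the reference by phase contrast or differential interference contrast. Align frames on the cell body and construct kymographs along protrusions. Speed equals length change over time. The reference supplies the native rate, and the ratio of stained to unstained speed expresses the probe's effect.

Specific labelling leaves bacterial partners and unstained cells dark. It also responds to swinholide A, applied to a separate aliquot. About 50 ng/ml arrests protrusion growth and migration, and 100–250 ng/ml should weaken fluorescence without eliminating it. Cytochalasin B is too ineffective to serve as a control.

These conditions are workable rather than optimised. The slowdown is imprecisely known, and the ranking is qualitative, drawn from one species and inapplicable to eukaryotes. In another Asgard lineage, try FastAct first, test alternatives where possible, and adopt the lowest concentration at which protrusions are visible and motile.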